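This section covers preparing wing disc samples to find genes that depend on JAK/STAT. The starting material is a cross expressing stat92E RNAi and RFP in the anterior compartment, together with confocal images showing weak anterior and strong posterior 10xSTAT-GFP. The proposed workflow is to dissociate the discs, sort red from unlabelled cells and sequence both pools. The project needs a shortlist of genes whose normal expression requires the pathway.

1. Settle the inhibitor before sorting anything, and prefer dominant-negative Dome for a local block. The pathway limits expression of its ligand, Unpaired (Upd), so RNAi against stat92E or dome creates a ligand source that overstimulates the posterior. A gene induced only by that excess could enter your shortlist as though it had been lost anteriorly. Truncated Dome lacks its intracellular domain and holds on to Upd, sparing the neighbours at the cost of a possibly weaker block.

2. Collect both compartments from separate control discs carrying the driver, RFP and reporter. Compare anterior with anterior and posterior with posterior, for images and transcripts alike. Build the shortlist from the anterior comparison, because a contrast within an RNAi disc combines a loss with a gain.

3. If you keep the RNAi, follow upd by in situ hybridization across third instar to locate the source. Expect the depleted region to stain strongly and broadly while controls refine to five hinge spots. Also look for persistent upd in stat92E mutant pouch clones, which provides evidence independent of the hairpin.

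4. Examine intact sibling discs for posterior loss of mirror and gain of Nubbin. Excess signalling can redirect notum towards wing, so your unlabelled pool may differ in tissue identity as well as pathway activity.

5. Establish whether ligand causes any fate change by comparing dome RNAi with and without the truncated receptor. The hairpin must target the missing intracellular region, or it will silence the trap too. Loss of the ectopic wings supports escaping Upd as the cause.

6. Do not add a posterior driver as a reciprocal replicate. Posterior cells rely on JAK/STAT to counter Engrailed's effects on survival and division. Expect the compartment to lose over half its relative size, with only partial rescue by dIAP1 or Cyclin A.

7. Map the reporter against controls before calling any region unaffected, because neither the magnitude nor the range of the increase is known. If upd appears among your hits, that alone does not establish direct repression.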